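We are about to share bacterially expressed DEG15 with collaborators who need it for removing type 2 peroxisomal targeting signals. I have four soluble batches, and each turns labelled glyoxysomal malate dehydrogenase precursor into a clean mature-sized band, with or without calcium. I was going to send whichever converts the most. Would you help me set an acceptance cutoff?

No cutoff on that substrate will work, because you could be selecting your strongest general protease. Its junction is unusually easy to cut, and nonspecific enzymes also generate the mature band.

Base acceptance on radiolabelled thiolase and glyoxysomal citrate synthase precursors, cleared at 50,000 × g for 20 minutes. Add 10 µL of freshly purified, gel-checked enzyme to 10 µL of each. Incubate at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA. Release a batch only when both products match mature markers and are missing from buffer and inactive-enzyme lanes. A separate β-casein digest will expose general activity.

Warn your collaborators that all four batches may fail, even with the cofactors. Do not relax the requirement to have something to send. Questions about function can instead be answered by complementing a deg15 knockout plant.

The evidence comes from a single expression system and lacks a recombinant positive control, so other preparations might succeed. Check your assay with plant-derived dimer if you can get some.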